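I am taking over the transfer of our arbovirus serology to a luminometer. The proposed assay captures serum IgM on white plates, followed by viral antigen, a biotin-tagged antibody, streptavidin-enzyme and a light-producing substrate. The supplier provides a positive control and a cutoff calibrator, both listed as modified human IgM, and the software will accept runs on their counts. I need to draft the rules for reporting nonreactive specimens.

"Modified" is the word that catches my eye. These controls might carry biotin and bind the streptavidin-enzyme directly. A patient's IgM produces light only by way of antigen and detection antibody. In a color-based chikungunya kit whose controls do without those two reagents, weak detection antibody makes true positives read negative in runs that pass. Measuring light offers no protection against that.

So each run gets an independently confirmed serum with IgM against the virus being tested. I also want several known positives, from barely reactive to strong, run before launch and on each new lot. An assay can recognize a single serum while overlooking most others.

To see what the supplier's materials cover, I'll run them next to a weak positive in complete wells, wells lacking antigen and wells lacking detection antibody. Counts that persist when the serum's collapse mean the control is blind to that reagent.

My draft will allow nonreactive reports only when the lot panel, the supplier's controls and our own serum have all passed. Anything less means holding them and retesting with another lot or assay.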